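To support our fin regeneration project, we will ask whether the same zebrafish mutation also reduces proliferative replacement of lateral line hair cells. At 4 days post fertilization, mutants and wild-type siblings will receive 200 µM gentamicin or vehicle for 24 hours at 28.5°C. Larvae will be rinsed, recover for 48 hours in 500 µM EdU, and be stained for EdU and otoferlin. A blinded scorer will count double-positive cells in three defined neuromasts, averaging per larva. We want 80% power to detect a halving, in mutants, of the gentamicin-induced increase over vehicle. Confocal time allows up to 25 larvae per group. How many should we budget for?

I need to power a genotype-by-treatment interaction, so all four groups contribute variance. For 80% power at a two-sided 5% level, the number per group is about 7.85 times the sum of the four variances, divided by the square of half the wild-type increase.

That increase depends on how many divisions EdU catches. At 200 µM, gentamicin kills many hair cells within the first few hours. As I recall, support cell proliferation peaks roughly 12–24 hours after damage, and EdU only arrives at hour 24. Precursors that have finished their last S phase by then will make unlabeled hair cells, and since immature hair cells take up little gentamicin, many should survive. Continued damage may prolong proliferation, but I could still miss much of the response.

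To see whether that matters, I'll guess two labeled cells per neuromast with vehicle and a wild-type increase of six with full labeling. The group means are then 2, 8, 2 and 5. Taking Poisson variance, averaging over three neuromasts and doubling for differences between larvae gives a summed variance near 11. Detecting a difference of three then takes about 10 larvae per group. If late labeling catches only a third of the increase, the means become 2, 4, 2 and 3, the summed variance is about 7, and detecting a difference of one takes nearly 60.

Ordinary growth is handled by the vehicle groups, and 48 hours is ample for labeled precursors to express otoferlin. The missed window, though, also introduces bias: a mutant that merely divides late could have more of its divisions labeled and look normal or better. More larvae would not fix that.

The schedule as written carries a real risk of hiding the defect, so I would start EdU with the gentamicin or vehicle and continue it through recovery. With that change I would budget 25 per group, 100 in total, using the full allowance because my counts and variances are guesses.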